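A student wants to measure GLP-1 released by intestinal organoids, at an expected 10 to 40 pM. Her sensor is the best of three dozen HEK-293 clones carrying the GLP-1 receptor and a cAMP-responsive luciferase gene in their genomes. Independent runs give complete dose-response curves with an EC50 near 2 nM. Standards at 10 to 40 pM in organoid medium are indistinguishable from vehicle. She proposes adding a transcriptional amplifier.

**1. When is a high EC50 a poor reason to build an amplifier?**

It is a poor reason when it comes from transient co-transfection and the finished sensor will be a stable line. Transient assays can understate sensitivity by a hundredfold or more, probably through uneven plasmid copy numbers, which DNA titration does not remove. In that situation, one integrates the receptor and measures the selected pool first.

**2. Does that concern apply to her measurement?**

No. Both genes are already in the genome, and she has already screened clones. Her curves describe the cells she intends to use, in which the target concentrations give no detectable response. She can take the shortfall at face value.

**3. What should she do next?**

She should build the amplifier as proposed and compare the new line with its parent. Standards from 10 to 40 pM in organoid medium must give graded signals above the vehicle mean plus three standard deviations. If they do, she should confirm that a receptor antagonist blocks the response and that performance holds across passages.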